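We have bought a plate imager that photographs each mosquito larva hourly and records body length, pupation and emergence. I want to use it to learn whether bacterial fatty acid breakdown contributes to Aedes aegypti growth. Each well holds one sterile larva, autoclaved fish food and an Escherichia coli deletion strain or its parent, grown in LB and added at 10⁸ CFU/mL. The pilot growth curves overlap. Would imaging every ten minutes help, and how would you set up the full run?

Keep the hourly imaging and spend the effort on a second inoculum. At 10⁸ CFU/mL, the cells you add are probably a nutrient supply themselves, stocked during growth in LB. Even bacteria that cannot divide can carry many larvae slowly to adulthood at that density. A faster camera leaves this compensation intact. A small inoculum must multiply on the fish food, which gives a missing pathway the chance to matter.

1. Wash both strains and prepare each at about 10³ and 10⁸ CFU/mL. Plate the suspensions to verify the doses.
2. Confirm that the parent reliably yields adults at 10³ in your imaging plates. Otherwise, titrate upwards and take the lowest dose that works.
3. Run all four combinations together with uninoculated wells, giving each sterile first instar the same food. Start with five independent replicates.
4. Use the images to classify each larva daily for 14 days as adult, still immature or dead, noting those that stall.
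5. In parallel wells, count viable bacteria in the water over time and in fourth instars. This matters most at the low dose, because the camera cannot distinguish a metabolic defect from poor colonisation.
6. Fit `adult ~ strain * dose + (1 | replicate)` as a binomial mixed model. Compare mutant with parent within each dose, correcting for multiple comparisons.

If the mutant gives fewer adults at the low dose while its counts match the parent's, that points to a metabolic contribution. Recovery at the high dose indicates masking. Confirm by restoring the gene. If its counts are reduced, weak bacterial growth or colonisation may be the whole explanation.

Call the pathway dispensable only if the low-dose confidence interval excludes a meaningful loss, and specify dose and diet. The nutrient explanation is inferred and the threshold dose is unknown, so intermediate doses would be needed to locate it in your plates.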